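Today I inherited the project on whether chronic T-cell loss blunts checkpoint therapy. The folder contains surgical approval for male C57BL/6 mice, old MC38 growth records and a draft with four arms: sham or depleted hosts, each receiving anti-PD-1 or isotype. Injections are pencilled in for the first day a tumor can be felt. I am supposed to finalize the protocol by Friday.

The first day a tumor can be felt is what worries me. MC38 is so easy to control at that stage that even a small residual T-cell pool can support a response. I could get matching curves from hosts with very different reserves.

My first job is therefore to try the antibody alone, with isotype controls, over a range of sizes that covers 100–200 mm³. Reports conflict on whether normal mice respond there. I need depleted mice in that pilot too, since responsive shams cannot tell me whether the hosts differ.

If no size separates them, and particularly if big tumors ignore the drug in shams, I will add chemoradiotherapy. The likely logic is that released antigen demands an expansion that shams can deliver and severely depleted mice cannot.

For the hosts, I will give 200 µg anti-Thy1.2 intraperitoneally, remove the thymus a week afterward, wait six weeks and check for blood T cells below 20% of normal. Surgery alone gives milder depletion, which would suit B16F10 better.

I will implant 100,000 MC38 cells subcutaneously in the thigh so I can shield the body. Day 0 comes at 100–150 mm³, calculated as length × width²/2. I will then randomize within hosts and give everyone 12 Gy locally and cisplatin at 4 mg/kg intraperitoneally. Anti-PD-1 or isotype follows by the same route, at 10 mg/kg on days 2, 5 and 8. Caliper readings continue three times weekly until our humane endpoint. My test is the host × treatment × time interaction in a mixed model of log volume.

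The evidence is slim, so this fallback needs its own rehearsal. I want transient slowing in shams, with clear added antibody benefit. Without that benefit I learn nothing about hosts, and equal benefit means trying something more demanding. I will report every setting and confine this regimen's claims to blockade after chemoradiotherapy.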